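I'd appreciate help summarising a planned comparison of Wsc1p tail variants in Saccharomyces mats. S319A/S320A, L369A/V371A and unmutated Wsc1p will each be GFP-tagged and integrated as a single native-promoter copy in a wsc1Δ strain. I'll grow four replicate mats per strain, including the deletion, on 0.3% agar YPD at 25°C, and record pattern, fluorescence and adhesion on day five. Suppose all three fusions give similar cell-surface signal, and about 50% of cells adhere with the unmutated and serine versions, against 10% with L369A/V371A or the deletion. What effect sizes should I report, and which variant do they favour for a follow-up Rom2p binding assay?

If L369A/V371A misled the follow-up despite clean controls, where would the error have entered? One candidate is too little protein, since a scarce sensor would resemble the deletion whatever its affinity for Rom2p. However, complete loss of rescue would probably require a substantial shortage, and similar surface signal from single native-promoter copies argues directly against that.

A step these controls cannot see is the assignment of mechanism. The substitutions could disturb local tail structure or another partner's binding while leaving surface delivery intact. That is possible, but it would not alter the adhesion result, and Rom2p involvement is precisely what the binding assay will test.

Report L369A/V371A as reducing adhesion by about 40 percentage points relative to unmutated Wsc1p-GFP, from 50% to 10%. This is a ratio of 0.2, or an 80% relative reduction, with essentially no rescue above the deletion. S319A/S320A gives a difference of about zero, a ratio of 1.0 and essentially full rescue relative to the unmutated fusion. Calculate intervals from the four mats per strain. The results favour L369A/V371A for the Rom2p assay, with unmutated Wsc1p as the reference and S319A/S320A as a comparator expected to retain binding.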